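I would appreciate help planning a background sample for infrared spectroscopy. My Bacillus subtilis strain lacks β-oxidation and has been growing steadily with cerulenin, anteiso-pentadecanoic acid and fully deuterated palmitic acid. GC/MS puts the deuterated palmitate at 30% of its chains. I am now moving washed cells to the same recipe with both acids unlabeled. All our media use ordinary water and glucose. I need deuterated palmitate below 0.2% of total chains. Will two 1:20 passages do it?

A dilution figure counts only inherited molecules, so it is reliable when inheritance is the only source of the thing being removed. It can mislead when the goal is to eliminate native fatty acids, which cells may go on making despite cerulenin. For that job, you would allow several extra passages and choose the endpoint by GC/MS at each one, with an unfed control to check the inhibitor.

Your target is fully deuterated palmitate, and your new medium contains ordinary water, ordinary glucose and unlabeled supplements. The cells cannot make more of it, however leaky the block might be. Your arithmetic applies, and two passages are enough.

1. Wash the cells as planned, using medium containing albumin, so that little of the old supplement travels with them. Resuspend them at their normal transfer density and record the OD600.

2. Dilute 1:20 into the unlabeled recipe, for example 2.5 mL into 47.5 mL. Keep the cerulenin, albumin and fatty acid concentrations unchanged, so that the background remains comparable with your labeled sample.

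3. Grow the culture back to the recorded density. Deuterated palmitate should now make up about 30% divided by 20, or 1.5% of the chains.

4. Dilute 1:20 again and regrow to that same density. The expected share is the starting share multiplied by D^(-n), where D is the dilution factor and n is the number of passages. Here that is 30% divided by 400, or 0.075%, comfortably under your limit.

5. Harvest the cells and record your background spectrum. Describe the remaining label as calculated from the measured starting value and the dilution.

Take most care over full regrowth, because it is the addition of new lipid that lowers the labeled share. You do not need extra passages or a chromatogram at each transfer to answer this question.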